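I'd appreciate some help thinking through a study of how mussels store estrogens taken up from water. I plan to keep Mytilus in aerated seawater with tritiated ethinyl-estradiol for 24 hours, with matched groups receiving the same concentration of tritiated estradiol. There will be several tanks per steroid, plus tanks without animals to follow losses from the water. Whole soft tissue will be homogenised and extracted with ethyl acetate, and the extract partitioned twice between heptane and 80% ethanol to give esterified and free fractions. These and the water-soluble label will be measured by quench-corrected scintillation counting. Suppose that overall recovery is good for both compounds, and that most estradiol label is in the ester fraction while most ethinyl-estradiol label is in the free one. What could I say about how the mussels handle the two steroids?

Let's begin with what the partition relies on. For natural steroids such as estradiol, it works because the free compound prefers aqueous ethanol, while attaching a long fatty acid sends it strongly into heptane. Does ethinyl-estradiol share those properties? It keeps both hydroxyl groups and is only modestly more lipophilic, so the free form should still favour ethanol, and a fatty acyl ester would still favour heptane. To reverse our result, most of its esters would have to stay in the ethanol through two partitions, which is implausible.

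Next, could we be making free steroid by hydrolysing esters during the work-up? Total recovery wouldn't reveal that. However, the solvents are mild, and the estradiol esters survive the same handling. We would need extensive, selective cleavage of ethinyl-estradiol esters, whereas an ester at its crowded 17 position should be harder to hydrolyse. A phenolic ester would be more labile, but we have no reason to expect it to dominate.

The chemistry also gives us a straightforward explanation. Mussels esterify estradiol mainly at its secondary 17β-hydroxyl. Adding the ethinyl group makes that alcohol tertiary and hindered, so it should be a much poorer substrate for acylation. Our animal-free tanks and good recovery make selective loss an unlikely alternative.

We can therefore say that, over 24 hours at this concentration, mussels convert most retained estradiol into lipophilic esters, while ethinyl-estradiol is esterified much less and remains mostly unconjugated. Hindrance at carbon 17 is the likely reason, although this experiment doesn't directly establish it. We should report amounts as well as percentages and describe them as steroid-derived label, with chromatography before and after saponification if we want exact identities. We would also predict that ethinyl-estradiol clears faster in clean water, which a depuration experiment could test.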